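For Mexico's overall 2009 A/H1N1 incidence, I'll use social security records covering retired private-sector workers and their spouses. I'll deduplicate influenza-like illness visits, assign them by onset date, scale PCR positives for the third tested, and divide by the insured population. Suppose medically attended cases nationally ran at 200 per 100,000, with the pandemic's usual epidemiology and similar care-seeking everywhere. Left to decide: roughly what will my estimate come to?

I start with who is in my denominator. Retired workers and their spouses are mostly around 60 or older, whereas only about 9% of Mexicans were that old in 2009. An age mismatch would matter little if incidence were similar across ages, but this pandemic concentrated in children and young adults. Older people were relatively spared, partly through cross-reactive immunity from earlier H1N1 exposure and partly through fewer contacts.

Could greater severity in older patients compensate? It raises hospitalisation and death per case, but with similar care-seeking it is unlikely to offset a severalfold lower attack rate. Younger spouses and early retirees will narrow the gap only modestly. Deduplicating and scaling for the third tested will improve my count within this group, but neither supplies the missing young people.

If older adults had roughly 15–35% of the all-age rate, I should get roughly 30–70 per 100,000, so my best guess is about 50, well below the national 200. I would label that as incidence among retirees and spouses. For a national figure, I need records that include active workers and their children, with age-specific rates weighted to Mexico's population. Reweighting my present records cannot recover age groups they barely contain.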